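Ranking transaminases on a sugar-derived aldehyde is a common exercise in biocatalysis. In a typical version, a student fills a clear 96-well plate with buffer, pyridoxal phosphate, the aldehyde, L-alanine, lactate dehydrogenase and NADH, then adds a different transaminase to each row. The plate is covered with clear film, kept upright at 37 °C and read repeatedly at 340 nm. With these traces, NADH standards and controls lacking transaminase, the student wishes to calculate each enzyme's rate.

Plate handling follows from the donor. With 2-(4-nitrophenyl)ethan-1-amine, a red solid clouds the wells, so the plate is shaken upside down to gather it on an adhesive film that stays attached for every reading. Alanine, however, gives soluble pyruvate, whose reduction consumes soluble NADH. Ordinary upright measurement is therefore correct. Fit the early linear decline in absorbance, subtract the control's rate of decline, and divide by the slope of the NADH calibration. One NADH consumed represents one transamination, provided the dehydrogenase is in excess.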